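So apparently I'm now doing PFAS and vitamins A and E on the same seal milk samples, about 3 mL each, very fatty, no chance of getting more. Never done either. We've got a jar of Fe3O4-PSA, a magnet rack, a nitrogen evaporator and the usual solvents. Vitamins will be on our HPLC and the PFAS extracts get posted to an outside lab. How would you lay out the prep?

Split each sample and run two separate preps, because the vitamins need saponification and the PFAS need minimal handling. Warm gently, mix well, and weigh 0.5 g for PFAS and two 0.2 g portions for vitamins, freezing the rest. Practise on spiked double cream first.

For PFAS, use polypropylene and avoid PTFE. Add the outside lab's labelled standards and 1 mL water, then extract twice with 3 mL acetonitrile, centrifuging each time. Freeze the combined extracts overnight and decant cold to remove fat. Concentrate to about 0.5 mL at 40 °C, avoiding dryness.

Dilute twentyfold with water, adjust to pH 6 and vortex with 20 mg Fe3O4-PSA for ten minutes. Collect the beads, sonicate in 2 mL acetone for 30 seconds, evaporate that acetone nearly dry and redissolve in 200 µL methanol. Don't wash fat off the beads with solvent, which can release long-chain PFAS without any base. Particles vary and short chains may behave differently, so have the lab check every fraction from the cream, adding labelled standards afterwards for that test. Include procedural blanks. If they offer weak anion exchange cleanup, skip the beads and post the defatted extract.

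For vitamins, work in dim light. Add 2 mL ethanol containing 1% pyrogallol and 0.5 mL 50% KOH, flush with nitrogen, and heat at 70 °C for 30 minutes, extending it if oil remains. Cool, add 2 mL water and extract three times with hexane containing BHT. Wash with water, evaporate and redissolve in 0.5 mL methanol. Run on C18 with about 95% methanol, reading retinol at 325 nm and alpha-tocopherol at 292 nm.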